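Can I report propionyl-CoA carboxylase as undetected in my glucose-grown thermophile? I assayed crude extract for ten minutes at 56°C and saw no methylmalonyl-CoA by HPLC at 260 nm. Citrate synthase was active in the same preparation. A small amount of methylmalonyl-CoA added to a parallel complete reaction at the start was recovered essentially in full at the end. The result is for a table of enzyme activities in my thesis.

Yes, report it as not detected under these conditions, and give your detection limit. An absent peak misleads when hot extract hydrolyzes the thioester too quickly for it to collect, and in that case you would look for labeled free methylmalonate. Your added methylmalonyl-CoA lasted through the whole incubation in the same mixture, however, so any appreciable product would have lasted too. Direct HPLC is adequate, and you need no isotope experiment. Convert your smallest detectable peak into activity per milligram of protein, and note that the cells grew on glucose.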